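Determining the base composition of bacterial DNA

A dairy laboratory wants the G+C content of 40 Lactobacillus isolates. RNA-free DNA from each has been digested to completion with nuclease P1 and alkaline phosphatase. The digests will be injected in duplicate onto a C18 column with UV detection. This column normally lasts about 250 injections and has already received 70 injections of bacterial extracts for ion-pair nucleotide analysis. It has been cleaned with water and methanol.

A column's history matters according to what is being measured. With highly phosphorylated compounds, this history would be a concern. The ppGpp peak can split after just 30–50 injections of extract, probably because retained divalent metals bind its phosphates. Such work calls for regular washing with 50 mM EDTA at pH 8.0, and sometimes for a separate anion-exchange analysis.

These samples, however, have been treated with alkaline phosphatase. The analytes are deoxynucleosides, which have no phosphate groups for the metals to bind. Ordinary solvent cleaning and ordinary integration are appropriate, and the analysis proceeds as follows.

1. Equilibrate the column with the mobile phase until repeated standard injections give steady retention times.
2. Inject deoxycytidine, deoxyguanosine, thymidine and deoxyadenosine standards to identify the peaks and confirm that they are resolved.
3. Prepare a calibration curve for each compound. Their UV responses differ, so raw areas cannot be treated as molar amounts.
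4. Run an enzyme-only blank and a digest of reference DNA whose composition is known.
5. Inject the samples, repeating a standard at intervals to check for drift.
6. Integrate each peak and convert its area to moles. Count any methylated nucleoside with its parent.
7. Calculate mol% G+C as 100 × (dG + dC) / (dG + dC + dA + dT), and average the duplicates.
8. Rinse out the buffer, perform the usual methanol wash and store the column as its manufacturer directs.

Double-stranded DNA provides an internal check, since dG should closely match dC, and dA should closely match dT. A mismatch suggests a calibration error, coelution or deamination during digestion. If the pairs agree and the reference DNA gives its accepted value, the results can be reported without any additional column treatment.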